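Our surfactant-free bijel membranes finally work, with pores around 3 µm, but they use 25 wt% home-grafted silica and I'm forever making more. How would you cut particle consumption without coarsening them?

I'd first get more of the silica onto the interface. For particles around 20 nm, a monolayer on 3 µm domains needs only a few wt%, so much of yours is probably sitting in aggregates or in one liquid phase.

Check the precursor dispersion by diluting into its solvent for DLS. If it is aggregated, keep the particles wet throughout washing, sonicate, and spin out the clumps.

If you use acid-catalysed alkyl grafting and solvent transfer, check the last water wash, which can remain near pH 3. Bring a portion to pH 7 to 8 with 0.1 M NaOH before moving it into alcohol. The extra charge carries over and can give much finer pores, which may let you use less silica. This varies with the system, so test both portions.

Then split one batch into three grafting levels, at about 0.7, 1 and 1.3 times your present silane dose, since particles closer to neutral wetting attach more effectively and the best dose shifts with pH. Test each at 20, 15 and 10 wt% in small casts, keeping the liquid ratios fixed and a 25 wt% control. I'd treat 15 wt% as a sensible first target.

If the pores coarsen, speed up solvent removal with a thinner film and a fresh bath. If your particles are much larger than 20 nm, going smaller is the better first move, because halving the diameter ideally halves the mass needed, although you'll need twice the silane per gram.

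Compare full cross-sections, permeability and strength, as the excess silica may be reinforcing the membrane or helping to arrest it by gelation. If it proves necessary, cast thinner on a porous support, cut syringe dead volume, and graft larger batches so you make them less often.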